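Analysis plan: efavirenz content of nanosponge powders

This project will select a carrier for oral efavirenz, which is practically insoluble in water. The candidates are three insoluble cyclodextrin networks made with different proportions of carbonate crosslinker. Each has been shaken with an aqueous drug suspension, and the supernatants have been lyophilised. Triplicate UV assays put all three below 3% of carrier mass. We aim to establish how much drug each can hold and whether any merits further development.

Such values arise when little drug dissolves and loaded particles are discarded as sediment, so they may understate attainable loading roughly tenfold. Complete dissolution appears to outweigh water's stronger hydrophobic binding.

Before ranking carriers, we will therefore reload each one that remains insoluble and workable in absolute ethanol. Polymer (5 mg/mL) will stir in ethanolic efavirenz (10 mg/mL) for 48 hours, protected from light, before being filtered off, dried and extracted. We will report 100 × drug mass / carrier mass. Because support across drugs is limited, identically recovered water and 50% ethanol controls will test this choice.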